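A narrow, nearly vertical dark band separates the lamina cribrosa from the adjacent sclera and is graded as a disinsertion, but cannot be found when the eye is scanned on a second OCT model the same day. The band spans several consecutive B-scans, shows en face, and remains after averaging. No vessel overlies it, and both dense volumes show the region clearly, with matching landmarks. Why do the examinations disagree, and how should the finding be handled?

The band is most likely a birefringence artefact. Conventional OCT detects only the polarisation component matching its reference beam, and the collagen ring around the canal can alter the returning light's polarisation enough to make intact tissue look dark. Models differ in polarisation handling and wavelength, so one may show a band that another fills in.

The other candidate is beam angle. Steeply oriented fibres at the insertion return little light, and border tissue or pigment can cast a shadow without any vessel. All these effects are tied to anatomy, so they survive averaging and appear on consecutive sections and en face. A real gap is less likely, given clear, matched coverage on the second device.

To check, take a dense volume with polarisation-diversity detection, which swept-source devices don't necessarily have. With reference powers balanced, reconstruct two images from the complex channel signals: |E1 + E2|² mimics conventional OCT, while |E1|² + |E2|² is polarisation-independent. Find the band in the first, then compare the same slice in the second, and confirm en face. Filling in indicates birefringence, while persistence supports a real defect if shadowing is excluded.

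Failing that, rescan on the first instrument through different pupil positions. A band that changes is suspicious, and one that tracks the beam suggests shadowing, but this check is unvalidated and stability doesn't prove a defect.

Meanwhile, record it as a marginal gap, probably artefactual, name both devices, and don't count it as a confirmed disinsertion. Look for supporting anatomy, such as a displaced laminar edge. Have a masked grader review similar calls from the first instrument, though most may well be real, and avoid pooling defect rates across models.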